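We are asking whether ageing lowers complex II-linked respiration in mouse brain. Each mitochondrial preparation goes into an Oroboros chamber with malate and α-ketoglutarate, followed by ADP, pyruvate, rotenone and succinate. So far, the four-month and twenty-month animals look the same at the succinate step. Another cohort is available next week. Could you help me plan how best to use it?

Your α-ketoglutarate is still in the chamber when succinate arrives. Through aspartate aminotransferase, which rotenone does not block, it favours formation of oxaloacetate, a strong complex II inhibitor. The suppression can conceal a deficit of around a fifth, so adding animals under the same conditions may settle nothing.

Use the new cohort to compare ages with glutamate, which draws oxaloacetate away.

Divide each preparation between two chambers. Give one 10 mM glutamate and 2 mM malate without α-ketoglutarate, and keep your present mixture in the other. Add 2 mM ADP, 10 mM pyruvate, about 1.5 µM rotenone and 10 mM succinate to both, having titrated the last two. Record the plateau, then add atractyloside for the non-phosphorylating rate.

Base your conclusion on the absolute rates with glutamate, and verify it with succinate given ahead of rotenone. Because the effect is thinly documented and oxaloacetate's role is inferred, also calculate each animal's suppression as 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate). It may vary with age, so do not rescale your earlier data by a common factor.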